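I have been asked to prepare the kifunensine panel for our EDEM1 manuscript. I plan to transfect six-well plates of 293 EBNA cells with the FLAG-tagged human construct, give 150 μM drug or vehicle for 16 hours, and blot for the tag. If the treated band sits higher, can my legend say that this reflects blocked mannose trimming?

I cannot get that from position alone. In this system, treated EDEM1 can lag even with its N-glycans gone. Delayed signal cleavage might explain that, but the cause is unsettled.

I need four lanes on one gel, containing each denatured lysate with and without PNGase F. I will match EDEM1 loading, put the digests together, and add more enzyme if they stay separated.

If they line up, my legend will credit N-glycans. If complete digestion leaves them apart, I will write that N-glycan mannose alone does not explain the shift.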